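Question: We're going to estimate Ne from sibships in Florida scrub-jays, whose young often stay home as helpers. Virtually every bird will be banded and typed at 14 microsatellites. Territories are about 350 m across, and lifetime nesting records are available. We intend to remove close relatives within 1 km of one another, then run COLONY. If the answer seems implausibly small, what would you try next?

Best answer: Notice that your removal rule is about three times as wide as the social unit, and that it acts on practically the entire population. Rules like that can't distinguish clustering within a household from real relatedness between households. Tightening them reshapes the sample in several ways at once, so the result needn't move as the simple formula says.

In your case, a helper and his brother breeding two territories away count as a pair to be thinned. It's natural to assume that removing still more relatives would raise Ne. But in almost fully sampled wolves, stretching the distance from around one territory to around two can reduce it by about 40%. No one has established why, and that comes from just one population. For jays, treat it as grounds to check whether the low number is an artefact before announcing a genetic problem.

Try shrinking the distance to one territory. Rerun at 350 m, bracket that with 200 and 700 m, and list the birds retained each time. Randomly reducing the 350 m set to the size of the 1 km set should help show whether numbers alone matter.

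Then replace "implausible" with a benchmark: Ne = (kN − 1)/(k − 1 + V/k). N is the number of territory-holding adults, and k and V are the mean and variance of offspring that win territories, over completed lives. Wolf Ne is roughly the pack count, but jays need their own figure, so choose the distance that best tracks this calculation.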